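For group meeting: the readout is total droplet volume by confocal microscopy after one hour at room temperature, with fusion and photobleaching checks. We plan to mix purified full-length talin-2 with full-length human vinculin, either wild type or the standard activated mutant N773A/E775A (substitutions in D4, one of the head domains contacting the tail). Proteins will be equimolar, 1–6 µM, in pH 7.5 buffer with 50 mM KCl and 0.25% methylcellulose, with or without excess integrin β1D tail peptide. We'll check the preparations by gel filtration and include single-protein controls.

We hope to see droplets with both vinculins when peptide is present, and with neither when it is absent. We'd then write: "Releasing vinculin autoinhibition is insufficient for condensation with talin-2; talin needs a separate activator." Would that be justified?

Suppose you get exactly that pattern. Gel filtration and single-protein controls would argue against bad preparations or either protein condensing alone, and fusion and photobleaching would support liquid droplets. The peptide samples would show that these concentrations and this buffer permit condensation. So the weight falls on the mutant without peptide, and whether it really represents vinculin with autoinhibition released.

What earns it the name "activated"? The tail is held by more than one head contact. N773A/E775A weakens the D4 contact but leaves the major D1 interface intact, and D1 is where talin binds. Loosening the clamp can be enough when a partner offers exposed binding sites and helps displace the tail. Here, though, the partner is full-length talin, itself folded up, with no force or actin to help. The mutant could remain mostly closed.

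Would the droplets with peptide rule that out? No, because wild type makes them too, so they say nothing about how open the mutant is. Nor would a clean gel filtration peak establish opening. Your pattern would fit talin needing its own activator, but it would equally fit a partly inhibited vinculin failing where a fully open one would capture talin's briefly exposed sites and drive condensation. Those are opposite answers to your question.

So the sentence wouldn't be justified yet. I'd add a full-length vinculin with the D1–tail interface also disrupted, keeping the tail because removing it could cost interactions needed for droplets. Confirm that it is more open than the double mutant in your buffer, for example by binding to an isolated talin rod fragment, then run it with and without peptide. If it too condenses only with peptide, your claim is supported under these conditions. Until then, write: "Weakening the D4–tail contact is insufficient for condensation with talin-2 without integrin peptide."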